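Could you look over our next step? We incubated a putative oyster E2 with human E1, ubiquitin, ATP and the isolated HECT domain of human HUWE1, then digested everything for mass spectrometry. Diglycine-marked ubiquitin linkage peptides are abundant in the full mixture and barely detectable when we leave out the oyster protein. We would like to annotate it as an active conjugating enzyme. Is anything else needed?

Annotating it now could credit the protein with chemistry it never performed. Limited evidence suggests that truncated HUWE1 can build chains when an unchargeable E2 variant is merely present, and omission cannot distinguish that from transfer.

First, incubate your E2 with E1, ubiquitin and Mg-ATP alone, and look on a nonreducing gel for an 8.5 kDa shift that reduction removes. Then repeat the digest experiment with equal amounts of wild type and a folded, unchargeable catalytic cysteine-to-alanine mutant. Claim transfer only if the wild type charges and the linkage peptides require its cysteine.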